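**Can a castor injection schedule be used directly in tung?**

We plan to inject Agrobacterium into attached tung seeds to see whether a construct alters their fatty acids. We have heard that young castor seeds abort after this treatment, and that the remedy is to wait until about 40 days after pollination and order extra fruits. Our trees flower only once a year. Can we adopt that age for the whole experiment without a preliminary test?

No. Check seed stage and survival first. The 40-day recommendation holds for castor IN15 in chambers at 26°C with strain AGL1. There, injection at 20–30 days makes nearly all seeds abort within 20 days, while injection at 40 loses half or slightly more. Later injection spares more fruits but meets slowing oil synthesis. A tung seed of the same age need not be at the same stage or tolerate the same treatment.

1. Tag flowers at pollination and open fruits at intervals to find when the endosperm is developing and oil is accumulating.
2. Grow Agrobacterium to an optical density of 0.2, pellet it, and resuspend it in an equal volume of MS medium with 30 g/L sucrose and 100 µM acetosyringone.
3. Inject small batches at candidate stages. In castor, it is workable to pass a 0.33 mm needle through the fruit wall into the endosperm, make a second hole in the seed for pressure release, and deliver 300 µL. Check that this suits your fruits. Include medium-only and uninjected groups.
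4. Score abortion for a full 20 days. About half of the youngest castor seeds survive to day five, so early survival is poor reassurance.
5. Correct growing conditions if untouched fruits abort. Otherwise, a smaller volume is worth trying if medium alone causes losses, and a lower density if only bacteria do.
6. Size the main experiment by dividing the usable fruits required by the product of your survival and expression fractions. If these were 0.4 and 0.6, ten final samples would take about 42 fruits per construct.
7. Harvest at 5, 10 and 20 days, confirm expression, and compare fatty acids and abortion with age-matched empty-vector controls. In castor, an early trace fatty acid rise from LfKCS under the glycinin promoter can be gone by day 20, which is a reason to check the timing for your construct.

Commit the main batch only at a stage where tung seeds are making oil and enough survive injection.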